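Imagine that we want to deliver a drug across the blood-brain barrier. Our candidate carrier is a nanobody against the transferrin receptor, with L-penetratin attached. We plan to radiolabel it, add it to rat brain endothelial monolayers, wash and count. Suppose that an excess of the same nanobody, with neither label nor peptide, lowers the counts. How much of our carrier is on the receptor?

You cannot tell yet. The counts that disappear are the ones your competitor can remove, and if some came from other sites, you could overestimate receptor binding.

Consider an anti-EGFR nanobody with this same peptide. It sticks to HEK293 cells that supposedly lack EGFR, and bare nanobody competes part of it away. That happens on monolayers at 37 °C, with picomolar tracer against micromolar competitor. We can't say from this that our rat system will do the same, so we test it.

Take cells verified to lack the receptor our nanobody recognizes, as closely matched to the endothelial cells as possible. Run both cell types side by side, with and without competitor. You now have two drops. If the receptor-free drop is bigger than replicate scatter, some of the competition has nothing to do with the receptor.

What then? Try first the endothelial drop minus the receptor-free drop. This assumes both cell types have equal displaceable background, and it hasn't been validated. So write down two numbers, the blockable binding you measured and the corrected value marked as an estimate.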